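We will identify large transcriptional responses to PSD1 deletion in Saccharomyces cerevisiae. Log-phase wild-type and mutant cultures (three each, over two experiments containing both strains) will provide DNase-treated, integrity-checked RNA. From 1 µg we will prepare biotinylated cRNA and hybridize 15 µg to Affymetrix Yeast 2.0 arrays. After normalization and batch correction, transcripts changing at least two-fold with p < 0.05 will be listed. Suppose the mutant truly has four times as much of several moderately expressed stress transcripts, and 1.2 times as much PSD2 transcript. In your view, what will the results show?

This labelling and array method relies on intact polyadenylated RNA, probes that match the organism, and most transcripts staying roughly constant so that normalization has a stable baseline. Log-phase S. cerevisiae fits well. Its nuclear-encoded stress transcripts and PSD2 are polyadenylated and represented on the array. Losing PSD1 can impair mitochondria and slow growth, but a shift large enough to erase a four-fold change is unlikely. Having both strains in each experiment also lets you correct for batch without removing the genotype effect.

Arrays do compress ratios, especially near background or saturation. To drop below your cutoff, though, a four-fold change would have to lose half its size on the log scale. Moderately expressed transcripts sit in the most responsive part of the range, so I would expect measured changes of roughly three- to four-fold, which triplicates should readily detect.

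The cutoff could hide modest compensation through the other routes to phosphatidylethanolamine, and PSD2 is such a case. A 1.2-fold rise is only about 0.26 log2 units, far below your threshold whatever its p-value. Since your aim is to find large responses, leaving it out is the intended behaviour.

Your list should contain the stress transcripts as clearly upregulated, with PSD1 itself strongly reduced. PSD2 should read around 1.1- to 1.2-fold and stay off the list. The plan is sound for its purpose, and you can describe PSD2 as showing no large transcriptional response, without implying that its expression or enzyme activity is unchanged.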